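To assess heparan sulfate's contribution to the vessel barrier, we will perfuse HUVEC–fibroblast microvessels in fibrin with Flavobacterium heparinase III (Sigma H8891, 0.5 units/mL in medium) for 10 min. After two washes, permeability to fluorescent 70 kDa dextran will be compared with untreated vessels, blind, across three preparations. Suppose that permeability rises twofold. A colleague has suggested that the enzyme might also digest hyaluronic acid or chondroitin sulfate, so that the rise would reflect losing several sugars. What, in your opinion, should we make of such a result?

I'll start with what the enzyme can cut. Heparinase III cleaves the 1→4 bond between glucosamine and uronic acid in heparan sulfate. Hyaluronan has different linkage geometry, and chondroitin sulfate is built on galactosamine, so neither is a substrate. Flavobacterium does make chondroitinases, which could contaminate a preparation, but they would have to remove a substantial share of those sugars in ten minutes. Trace activity in a purified enzyme at this modest dose is unlikely to manage that.

Next I wonder what else arrives in the vial or is released by digestion. Endotoxin acts on the barrier mainly over hours, and a little carrier protein or buffer salt should be negligible in medium. Cutting heparan sulfate can free bound growth factors and loosen neighbouring coat components, but those are consequences of losing heparan sulfate itself.

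Then there is the handling. Perfusion and two washes could disturb junctions, so I'd give the untreated vessels the same medium exchanges, although gentle washing is unlikely to double permeability. The dextran and fibrin are not substrates, so the enzyme won't create smaller tracer fragments or dissolve the supporting gel.

I would take the twofold rise as good evidence that heparan sulfate contributes to the barrier against 70 kDa dextran. Your colleague's explanation is unlikely, and staining that shows heparan sulfate loss with hyaluronan and chondroitin sulfate largely retained would answer it directly. I wouldn't convert the result into an exact share of the barrier, because digestion may be partial and the coat and junctions act together.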